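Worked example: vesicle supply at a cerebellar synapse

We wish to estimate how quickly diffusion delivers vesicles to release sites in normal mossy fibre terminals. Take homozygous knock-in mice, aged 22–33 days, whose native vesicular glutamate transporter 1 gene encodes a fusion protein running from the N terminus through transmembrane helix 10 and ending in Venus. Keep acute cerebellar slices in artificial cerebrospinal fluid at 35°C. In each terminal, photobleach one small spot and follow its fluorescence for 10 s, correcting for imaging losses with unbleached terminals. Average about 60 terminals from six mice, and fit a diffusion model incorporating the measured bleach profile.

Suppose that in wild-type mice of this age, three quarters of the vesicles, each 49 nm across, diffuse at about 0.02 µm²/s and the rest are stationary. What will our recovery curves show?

To read this recovery as vesicle diffusion, I need the fluorescent protein to sit in synaptic vesicles and the terminals to be otherwise normal. A Venus tag on full-length VGLUT1 can meet both conditions, so the tag alone wouldn't worry me much. But is this protein full length?

VGLUT1 has twelve transmembrane helices, followed by a cytoplasmic tail carrying sorting and endocytic signals. A fusion ending after helix 10 lacks the last two helices and the whole tail. Those helices form part of the transporter's core fold, so I'd expect no glutamate transport and probably misfolding, with much of the protein retained in the endoplasmic reticulum or degraded. Any that reached terminals could not be assumed to be in vesicles.

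Could the synapses nevertheless be near normal? The mice are homozygous at the native locus, so they have no intact VGLUT1. VGLUT2 in many mossy fibres could preserve some transmission, but it wouldn't repair the label's targeting. Losing VGLUT1 also disturbs vesicle numbers and shape, and null mice typically decline and die from around the third week without special care. Even obtaining animals at 22–33 days may be difficult.

So I don't expect these curves to show the wild-type pattern, which would be recovery of about three quarters of the bleached signal with a diffusion coefficient near 0.02 µm²/s. Most likely the terminals will be dim or unlabelled, and any measurable recovery will reflect mislocalised protein or abnormal terminals, with a rate and plateau I can't predict from the figures given. To estimate normal vesicle supply, I'd use a knock-in with Venus fused after the complete VGLUT1 C terminus, confirming vesicular localisation and normal transmission before bleaching.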